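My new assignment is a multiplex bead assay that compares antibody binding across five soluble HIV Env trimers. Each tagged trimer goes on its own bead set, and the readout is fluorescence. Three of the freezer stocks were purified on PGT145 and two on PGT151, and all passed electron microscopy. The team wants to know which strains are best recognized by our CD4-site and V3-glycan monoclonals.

As things stand, a dim bead could reflect either the strain or its purification. Neither column targets the sites we care about, but each keeps a particular set of glycoforms, and those molecules can differ across their entire surface. That happens before the protein reaches any instrument, and microscopy will miss it.

My main job is therefore to make one harvest per strain and share it among PGT145, PGT151 and the less selective 2G12, with the same size exclusion afterward. I will load the beads equally, confirm loading through the tag, and titrate antibodies to every major epitope cluster. Dividing by the signal from some faraway Env epitope would be unsafe, because that signal can move too.

My tentative guess is that PGT145 material will read lower at both sites, but that may not hold across strains. Where plateaus differ between columns, I will request Fab stoichiometry and glycan analysis by site. I will rank strains only on material from a common column that preserves both epitopes.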